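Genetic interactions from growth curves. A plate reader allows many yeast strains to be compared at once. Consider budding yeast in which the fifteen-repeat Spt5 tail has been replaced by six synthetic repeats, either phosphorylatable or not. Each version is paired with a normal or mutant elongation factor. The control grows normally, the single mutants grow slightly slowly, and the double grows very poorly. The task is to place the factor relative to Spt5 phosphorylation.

The tail has six repeats where the native protein has fifteen. The sick strain therefore carries three mutations, and its growth cannot be attributed to just two. A full array may buffer the combined loss of phosphosites and partner function, so that shortening turns epistasis into strong synergy. This can happen even when the short control grows normally and the phosphosite mutant alone grows equally well at either length.

Before placing the factor, synthesize a fifteen-repeat tail with every site substituted and integrate it at the endogenous locus. Grow all eight combinations of length, site and factor in biological replicates. Express each growth rate relative to the control of the same length. For single-mutant values x and y, independence conventionally predicts xy, whereas epistasis predicts about the lower value. Report uncertainty, since mild defects make these similar.

Draw the pathway from the fifteen-repeat strains. Epistasis there supports a shared pathway, particularly with binding evidence. Synergy at both lengths favors separate contributions without proving them. Length-dependent reversal rests on limited evidence, so use this comparison to learn whether it affects your proteins.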